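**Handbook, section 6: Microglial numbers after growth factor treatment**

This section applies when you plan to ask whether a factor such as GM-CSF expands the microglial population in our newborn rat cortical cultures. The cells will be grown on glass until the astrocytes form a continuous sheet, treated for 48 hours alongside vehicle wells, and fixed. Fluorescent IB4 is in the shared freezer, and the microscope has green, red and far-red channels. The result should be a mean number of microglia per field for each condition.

A cell enters your count only if the stain makes it visible. In these cultures IB4 makes round microglia bright, but ramified microglia hardly stand out. A lectin count thus underestimates the population and rises when cells round up, even if none divide. Iba1 and CD11b show both forms and must supply the total.

1. **Fix for 25 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and block for two hours in 2% donkey serum.** This is a workable preparation for the labels below.
2. **Leave overnight at 4°C in anti-Iba1 (1:800) or anti-CD11b (OX42, 1:50).** This choice matters most, because it brings ramified cells into the count. Do not substitute ED1, which shows both forms less well.
3. **Give one hour in a Cy3 or Cy5 secondary, and add FITC-IB4.** Separate colors let you read the whole population and its round subset in one field.
4. **Process sister cultures together and capture at least ten random fields from each at fixed settings.** Differences in handling could otherwise pass for treatment effects.
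5. **Count every antibody-positive cell, regardless of shape.** This total will not rise just because cells pull in their branches.
6. **Tally round, IB4-bright cells separately on coded images, holding size and intensity limits constant.** Compared with controls, this is a workable activation readout. It leaves out intermediate forms, so back activation claims with a marker such as IL-6.
7. **Before using the lectin alone for any total, co-stain vehicle and treated coverslips with IB4 and Iba1.** Score the lectin first, then uncover Iba1 and count what you missed. Treatment can change the missed share, and finding Iba1 in lectin-positive cells tests only specificity. Accept lectin totals only if the same cells are marked in both conditions.

The size of the undercount is not established, so apply no correction factor. Report an expanded population only when the antibody total rises.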